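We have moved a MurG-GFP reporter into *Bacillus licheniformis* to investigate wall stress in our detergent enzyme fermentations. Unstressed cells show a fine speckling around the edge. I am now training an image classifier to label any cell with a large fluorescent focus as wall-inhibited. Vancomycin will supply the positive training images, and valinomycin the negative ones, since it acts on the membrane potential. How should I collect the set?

Train on three separate features, namely large foci, small foci and cytosolic fluorescence, because your negative control may well have large foci too. In *B. subtilis*, valinomycin clusters the fluid domains that MurG occupies, leaving it membrane-bound in big patches beside surviving speckles. Vancomycin gives big patches without speckles, and nisin adds cytosolic signal. A size threshold would lump these together.

Those qualitative patterns come from one drug per class, so verify them in your species first.

1. Dose all three drugs for a 50–70% growth reduction without lysis. Try 10 µg/mL valinomycin with 300 mM KCl, plus a salt-matched control.
2. Treat at an OD600 near 0.3 and photograph phase-dark cells at 10 and 30 minutes. Expose for the faint speckles, which thin out with time.
3. Look for corresponding patches with DiIC12.
4. Assign training labels from independent assays. Use DiSC3(5) together with GFP-MinD for depolarization. For wall arrest, look for complete overlap of unclustered, membrane-bound GFP-MreB in frames 30 seconds apart.

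Recheck at fermentation densities, since growth phase alters the baseline.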